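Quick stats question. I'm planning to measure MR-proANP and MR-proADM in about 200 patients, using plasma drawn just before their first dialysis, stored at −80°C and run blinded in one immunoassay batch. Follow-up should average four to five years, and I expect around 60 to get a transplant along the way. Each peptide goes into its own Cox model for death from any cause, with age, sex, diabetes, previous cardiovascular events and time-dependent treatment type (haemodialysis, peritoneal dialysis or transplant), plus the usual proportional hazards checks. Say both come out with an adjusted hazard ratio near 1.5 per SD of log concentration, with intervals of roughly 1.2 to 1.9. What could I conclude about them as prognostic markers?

Your intervals imply a standard error near 0.12 on the log scale, which suggests roughly 75–90 deaths. That is enough for seven coefficients.

Transplantation deserves a look, because healthier patients are selected for it and a graft changes both peptide clearance and mortality. Could keeping them in distort the estimates? Sixty recipients followed for roughly three years each, with mortality around 2–3% a year, would contribute about five deaths, against 70 or more on dialysis. Your time-dependent term absorbs their lower hazard. Even if the peptides predicted nothing after transplantation, the pooled ratio would only slip from about 1.54 to 1.50, which is tiny beside your intervals. Censoring at transplantation should give nearly the same answer.

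The other question is what the peptides reflect. Both rise with reduced clearance, fluid overload and cardiac strain, so they may carry much the same information. This overlap could be substantial, but it limits claims about mechanism and added value without undoing the association.

You could conclude that each peptide, measured at the start of dialysis, is prognostic for all-cause mortality independently of the covariates you included. Each SD of log concentration carries about 50% higher hazard, plausibly 20–90%. You would not have shown that they are causal, independent of each other, or useful for clinical decisions. Those last two claims would need a joint model, and externally validated improvement over existing predictors, respectively.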